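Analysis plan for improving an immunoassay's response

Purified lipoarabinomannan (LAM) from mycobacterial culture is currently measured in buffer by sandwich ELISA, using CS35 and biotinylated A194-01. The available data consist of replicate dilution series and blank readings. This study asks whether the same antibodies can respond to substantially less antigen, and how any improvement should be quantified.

Most investigators would first adjust antibody concentrations while keeping LAM intact. That leaves succinate and other esters on many arabinan termini, where they probably prevent binding. Our primary comparison will therefore be native versus deacylated antigen, which should saturate at roughly an eighth to a tenth of the concentration.

We will combine LAM with an equal volume of 0.5 N NaOH at 37 °C for 30, 60 or 120 minutes, then add equimolar acid and desalt. Controls will receive premixed acid and base. All portions will be matched by recovered carbohydrate and diluted twofold from 12.5 ng/mL, with treated series continuing four steps further.

We will use antibody capture throughout. Removing anchor fatty acids causes no net loss there, whereas direct coating would make treatment appear harmful.

We will divide native EC50 by treated EC50 and adopt the shortest incubation giving the full shift. Detection limits will be derived separately from the blank mean plus three standard deviations. An absent shift will prompt checks of recovery and residual succinate by NMR. Masking remains an inference, and any benefit in urine or serum is unproven.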